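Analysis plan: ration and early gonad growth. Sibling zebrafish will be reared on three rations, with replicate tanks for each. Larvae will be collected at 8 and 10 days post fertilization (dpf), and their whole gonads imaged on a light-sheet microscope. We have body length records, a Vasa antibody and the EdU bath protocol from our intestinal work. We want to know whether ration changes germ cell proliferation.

The endpoint will be phospho-histone H3 (pHH3), which requires no uptake. At these ages, an EdU bath can label most gonadal soma yet miss multiplying germ cells entirely, so neither gonadal soma nor intestine can validate it. With amplification and nucleus-wide scoring, pHH3 can mark roughly half of normal germ cells at 10 dpf.

We will titrate digestion, primary antibody and tyramide time on spare wild types against a no-primary control, then keep them constant.

1. Fix overnight at 4°C in 4% paraformaldehyde. Store in methanol at −20°C for at least 16 hours.
2. Rehydrate, bleach if necessary in 3% H2O2 with 0.5% KOH for 10–15 minutes, and permeabilize with proteinase K.
3. Block for one hour in PBS with 2% BSA, 2% goat serum, 0.1% Triton X-100 and 1% DMSO.
4. Apply mouse anti-pHH3 and rabbit anti-Vasa overnight at 4°C.
5. Develop pHH3 with an HRP-conjugated secondary and fluorescent tyramide. Use a fluorescent secondary at 1:500 for Vasa, and add DAPI.
6. Image entire gonads at steps of 5 µm or less, counting each cell once.
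7. Score Vasa-positive cells with pHH3 throughout the nucleus as positive. Counting only metaphase and anaphase figures would lose this prophase pattern.
8. Calculate 100 × pHH3-positive germ cells / all germ cells per gonad.

We will compare closely matched stages, with tanks as replicates. The index may include G2 cells, so it will be neither converted to a division rate nor compared with somatic EdU percentages.

Germ cell counts at 8, 10, 12 and 14 dpf will test any difference, allowing about two days of lag. Cleaved caspase 3 will assess death. Because laboratories report mixed results, we will also try both labels on normally fed wild types. Zero labeling while counts rise will mean that assay has failed.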